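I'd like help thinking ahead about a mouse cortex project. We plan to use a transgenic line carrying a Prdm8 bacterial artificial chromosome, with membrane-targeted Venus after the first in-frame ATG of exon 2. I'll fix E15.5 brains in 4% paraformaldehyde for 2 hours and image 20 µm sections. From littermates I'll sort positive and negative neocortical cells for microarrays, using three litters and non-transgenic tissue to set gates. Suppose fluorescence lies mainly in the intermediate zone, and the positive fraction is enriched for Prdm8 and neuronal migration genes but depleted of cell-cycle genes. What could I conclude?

I picture a cortical neuron born around E14. It leaves the cell cycle, spends a day or so as a multipolar cell in the subventricular and intermediate zones, then becomes bipolar and climbs towards the cortical plate. Switching on Prdm8 during that interval would give the pattern described.

Could Venus be marking the wrong cells? Insertion effects or missing enhancers are possible, and Venus can outlast the native transcript. However, a large BAC usually preserves much of the regulatory context, and substantial mislabelling would be hard to reconcile with Prdm8 enrichment, provided the array probes detect native sequence absent from the reporter transcript. Persistence probably blurs the end of the expression window without changing the population's identity.

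Because Venus is membrane-targeted, it also enters axons, which run through the intermediate zone. For this to explain the map, most signal would have to come from neurons situated elsewhere. Sorting mainly recovers cell bodies, and their migratory profile favours local young neurons. I would confirm that Venus outlines cell bodies in the sections, alongside Prdm8 staining or in situ hybridisation. Two hours of fixation should preserve that pattern adequately.

During dissociation, each cell loses its processes and neighbours, then waits for sorting and may induce stress genes. Both fractions undergo this, and a short, cold wait is very unlikely to manufacture a coordinated difference between cycling progenitors and postmitotic neurons. I would just be cautious about individual immediate-early genes.

I would conclude that at E15.5 the reporter enriches for Prdm8-expressing, largely postmitotic, migrating neurons in the intermediate zone, probably including the multipolar stage. Cell-cycle depletion fits the progenitors falling into the negative fraction. The enriched genes are useful candidates for that developmental stage, but showing that Prdm8 regulates them or is required for migration would need loss- or gain-of-function experiments.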